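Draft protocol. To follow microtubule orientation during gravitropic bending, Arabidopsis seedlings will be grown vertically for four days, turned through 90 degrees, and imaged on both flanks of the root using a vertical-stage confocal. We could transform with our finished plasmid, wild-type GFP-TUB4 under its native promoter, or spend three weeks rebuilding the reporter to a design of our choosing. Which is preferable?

Comments. Mounting would ordinarily risk changing the gravity stimulus, but the vertical stage takes care of that. The weaker point is the assumption that a labelled subunit will join its polymer in whichever organ makes it. Cells control assembly locally, so one organ may use a fusion that another leaves in solution.

Wild-type GFP-TUB4 is such a case: it labels shoot microtubules but remains cytosolic in roots. Neither flank would offer filament angles to measure, so rebuild. The T166A substitution gives strong root labelling without reported growth defects, probably by preventing phosphorylation at that residue.

1. Change Thr166 to alanine, numbering from tubulin's initiator methionine.
2. Fuse GFP to the N-terminus, under about 1.5 kb of TUB4 promoter.
3. Inspect about ten independent lines for distinct filaments in the bending zone.
4. Keep those whose root elongation, skewing and cell-file twisting match untransformed plants.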